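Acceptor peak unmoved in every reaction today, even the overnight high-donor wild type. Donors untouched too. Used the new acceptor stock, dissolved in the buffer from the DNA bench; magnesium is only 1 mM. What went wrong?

The DNA buffer was probably TE, and its EDTA has tied up your magnesium. Standard TE contains 1 mM EDTA, so this fits best if the stock makes up much of the reaction or the buffer was concentrated. Check the label and your dilution.

Run three wild-type reactions:

- Use the new acceptor with 10 mM magnesium chloride. Recovery points to chelation, and you can carry on that way.
- Use old acceptor, or some dissolved in water, under today's conditions. If only this works, desalt the new stock and check its identity by MS.
- Use that same good acceptor with fresh buffer, donors and enzyme. If only this works, a shared reagent has failed.

Today's reactions may be rescuable with extra magnesium and fresh enzyme, since the donors are intact.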